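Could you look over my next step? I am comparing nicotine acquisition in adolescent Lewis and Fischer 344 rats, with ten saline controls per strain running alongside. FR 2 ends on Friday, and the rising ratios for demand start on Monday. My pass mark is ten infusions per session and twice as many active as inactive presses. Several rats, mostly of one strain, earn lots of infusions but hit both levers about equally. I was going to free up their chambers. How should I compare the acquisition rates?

Keep those rats running on Monday. At FR 2, pressing both levers may earn all the nicotine they want, and a preference may emerge when it costs more. Removing them could inflate your strain difference.

First, replace the ten-infusion mark, which saline rats might also reach. For each strain and rolling three-session window, calculate the saline mean + 2.262 × SD/√10, the upper 95% confidence limit for ten controls.

On Friday, exclude catheter failures and advance every rat above that limit, whatever its lever preference. Write down an escalation window now, such as three consecutive sessions. Previously indiscriminate rats averaging 2:1 over it become late acquirers, and their demand data count. Don't require the intake limit again, as consumption drops with price. Rats with low training intake, or that never discriminate, are non-acquirers.

Present acquisition after FR 1, after FR 2, and including late acquirers. The evidence for this is thin, so compare demand with and without them and see how many saline rats pass both criteria. Even if the gap closes, you haven't shown that the strains are equivalent.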